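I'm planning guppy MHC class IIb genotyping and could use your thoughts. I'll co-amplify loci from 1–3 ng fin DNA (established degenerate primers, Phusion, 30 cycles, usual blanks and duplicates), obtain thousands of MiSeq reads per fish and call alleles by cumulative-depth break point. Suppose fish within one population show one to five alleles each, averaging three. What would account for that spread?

With so little DNA, the first thing to weigh is whether the fish with few alleles have lost some by chance in the PCR. A haploid guppy genome weighs a little under 1 pg, however, so 1 to 3 ng supplies roughly 1,000 to 4,000 copies, far too many for random dropout. Thousands of reads shared among five or fewer alleles also leave room to detect those that amplify less efficiently. Established degenerate primers limit that bias, the break point separates alleles from rare errors, and your duplicates and blanks would expose unstable calls or contamination.

Because you amplify several loci together, you are counting distinct sequences across both haplotypes. A fish showing one allele carries the same sequence at every amplified copy, while a fish showing five must have at least three copies on one haplotype. That range is ordinary for guppies.

The spread reflects real genetic differences among your fish: variation in class IIb copy number between haplotypes, together with differences in heterozygosity and the sharing of identical alleles between loci.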